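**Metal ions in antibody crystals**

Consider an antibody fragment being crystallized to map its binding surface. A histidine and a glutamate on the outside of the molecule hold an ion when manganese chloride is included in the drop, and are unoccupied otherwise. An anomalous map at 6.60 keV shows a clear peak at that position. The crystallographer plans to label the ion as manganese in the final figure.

The only anomalous measurement lies far below the zinc edge, at an energy where zinc scatters weakly. It could therefore miss zinc sharing the position. Surface sites that fill on addition of manganese salt may hold zinc that was never in the recipe, so this fragment deserves a check.

Begin with an X-ray fluorescence spectrum excited near 12 keV. If manganese alone appears, ordinary confirmation at its edge will do. If zinc appears, scan to find the edges and measure one crystal at roughly 9.60 and 9.70 keV, and at 6.50 and 6.60 keV. Treat any other detected metal likewise. Both members of a pair matter, since manganese by itself can produce a peak at 9.70 keV.

Compute the anomalous difference maps using identical phases and resolution. Heights in σ reflect noise as well as signal, so bring the maps to a shared scale, with ordered sulfurs as the first reference to try. Label the ion as manganese when its peak jumps at that edge alone, and as mixed when it jumps at more than one.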